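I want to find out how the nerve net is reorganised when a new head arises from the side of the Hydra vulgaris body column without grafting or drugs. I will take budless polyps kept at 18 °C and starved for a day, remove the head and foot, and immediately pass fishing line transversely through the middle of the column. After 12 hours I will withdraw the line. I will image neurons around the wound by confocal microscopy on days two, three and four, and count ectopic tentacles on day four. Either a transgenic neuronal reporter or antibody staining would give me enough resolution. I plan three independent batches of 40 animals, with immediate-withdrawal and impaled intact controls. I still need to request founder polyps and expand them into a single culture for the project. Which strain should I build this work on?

Everything I want to image depends on a wound becoming a head organiser. Removing the existing head should lift its inhibition, and leaving the line in for 12 hours should prolong injury signalling enough for Wnt activity to sustain itself. But the cut oral end is rebuilding its own organiser at the same time, so the side wound is in a race. Modest differences in head activation or inhibition could decide whether it makes a head or just heals, and Hydra strains can differ in both.

My first instinct is an AEP-derived neuronal reporter, since it would spare me staining and let me follow individuals. Yet AEP is the usual transgenic background because it readily supplies embryos, which says nothing about its response to impalement. It is also genetically quite distinct from standard strains such as 105. The shared species name is not enough to assume that this response carries over.

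Do I need what the reporter offers? Antibodies give sufficient resolution, and I can describe reorganisation from samples fixed on days two, three and four. I would lose individual histories, and would not know for certain which early wounds were destined to make heads. That is a tolerable cost. Forty animals per batch allows ten at each early time and twenty for the final tentacle count and staining.

Other explanations seem reasonably covered. Budless, briefly starved animals make ordinary budding less likely to mislead me, immediate withdrawal tests the need for prolonged injury, and intact animals test inhibition by the existing organisers. None of that helps if the strain barely responds. Three batches from one unsuitable culture would simply repeat the failure after weeks of expansion.

I lean towards 105, a standard background for regeneration and patterning work, since nothing here requires a transgenic. I am only moderately sure it will respond well, because mechanism alone cannot rank the strains. So I will request 105 and plan on antibody staining, with one check before committing the culture. As soon as I have about twenty spare polyps, I will run the exact impalement procedure and look for tentacles at the side wound on day four, expanding for the full project only if they appear often enough to supply the imaging.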